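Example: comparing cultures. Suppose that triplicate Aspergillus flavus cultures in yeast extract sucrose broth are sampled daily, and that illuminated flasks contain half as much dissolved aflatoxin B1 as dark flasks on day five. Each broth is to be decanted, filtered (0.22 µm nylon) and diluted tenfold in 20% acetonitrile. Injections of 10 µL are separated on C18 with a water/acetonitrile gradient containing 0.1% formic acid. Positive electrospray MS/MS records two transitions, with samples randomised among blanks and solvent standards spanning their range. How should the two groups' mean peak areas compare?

Within the working range of electrospray MS/MS, peak area is proportional to the amount of aflatoxin B1 injected, multiplied by how efficiently it ionises. Broth components could alter that efficiency, and nylon can retain some aflatoxin from an aqueous sample. Solvent standards correct for neither, so absolute concentrations could be biased.

To change the comparison, however, these effects would have to differ substantially between illuminated and dark samples. Both come from the same medium and pass through the same type of filter, so with comparable volumes they should lose a similar fraction, which cancels in the ratio. Light may change some fungal metabolites, but the broth is diluted tenfold, each injection contains only 1 µL of it, and most sugar and salt leave the C18 column well before aflatoxin. A difference in suppression large enough to hide a twofold change is unlikely. Randomisation also keeps instrument drift from favouring either group.

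The illuminated group's mean peak area on day five should therefore be about half the dark group's, in both transitions.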